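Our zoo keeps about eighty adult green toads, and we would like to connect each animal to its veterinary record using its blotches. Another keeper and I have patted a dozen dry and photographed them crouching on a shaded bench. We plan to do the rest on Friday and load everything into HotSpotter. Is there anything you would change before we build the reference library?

I would retake those twelve with the toads held underwater. Warts cast tiny shadows even on a shaded bench, and HotSpotter can match those instead of pigment. Crouching also tucks away the leg blotches. Water greatly reduces both relief shadows and sheen, although you still need to control the pose, since a paddling toad looks different in every frame.

Rinse each animal, then lower it briefly into an unpatterned basin of clean, amphibian-safe water that just covers it. Your colleague should take its ankles and ease the hind legs backwards, leaving some bend, twisting nothing and keeping the blotches visible. Wait for ripples to fade, then photograph the entire toad square to its back, in shade with the flash off. Change the water when bubbles or dirt appear.

This advice is borrowed from agile frogs, so verify it for toads. Rephotograph known individuals on another day, search the complete library and count how often the correct animal misses first place. Let any frail toad move freely in the water, and inspect at least ten candidates for it.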